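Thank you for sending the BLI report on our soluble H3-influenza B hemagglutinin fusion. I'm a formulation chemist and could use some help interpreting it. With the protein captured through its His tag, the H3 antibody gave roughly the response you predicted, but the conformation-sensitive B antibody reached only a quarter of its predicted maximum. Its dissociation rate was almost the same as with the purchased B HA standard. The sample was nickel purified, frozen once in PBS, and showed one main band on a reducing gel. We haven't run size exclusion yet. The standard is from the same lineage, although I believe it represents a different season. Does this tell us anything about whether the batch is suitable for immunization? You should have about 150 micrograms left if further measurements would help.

I would hold off immunizing until we have a size exclusion profile. My best guess is that only part of the B HA is correctly folded or accessible, possibly because of its position in the fusion. The matching dissociation rate suggests that the antibody finds a normal epitope wherever it binds, while the low response suggests there are too few such sites. A reducing gel cannot distinguish folded protein from misfolded or aggregated material, and nickel purification recovers both.

The next possibility is an assay effect, because His capture may leave the B portion facing the sensor or crowded by its neighbors. An IgG can also bridge two sites, halving the response predicted for one antibody per site, and a curve that is still rising underestimates the maximum. The seasonal difference is less likely to matter, since epitope changes usually speed dissociation, although it is worth comparing the strains.

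I would use 50 to 75 micrograms for analytical size exclusion, collecting fractions, and about 20 for further BLI. That run should include lighter loading, a saturating antibody titration, and the standard captured comparably. Reversing the assay, with the B antibody on the sensor, tests orientation, and a second conformational B antibody checks whether the problem is confined to one epitope.

If the protein is mostly the intended oligomer and binding recovers relative to the standard, go ahead after an endotoxin check. If B reactivity is concentrated in one peak, purify that peak, though you may need a larger preparation to have enough for dosing. If aggregates dominate, compare fresh material before and after freezing. PBS can acidify as it freezes, so try HEPES saline with 5 to 10% sucrose in snap frozen, single use aliquots.

If fresh, unaggregated protein still binds poorly and H3 comes first in the chain, try moving B HA directly after the signal peptide. In foldon-linked fusions, an upstream antigen can weaken the response to B despite long linkers. B HA may need a free N terminus to fold, but that is unproven, so repeat the BLI on the reordered protein. Mixing separate H3 and B trimers is the quickest route to your study. This batch could still raise B antibodies detectable by ELISA while giving little neutralization.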